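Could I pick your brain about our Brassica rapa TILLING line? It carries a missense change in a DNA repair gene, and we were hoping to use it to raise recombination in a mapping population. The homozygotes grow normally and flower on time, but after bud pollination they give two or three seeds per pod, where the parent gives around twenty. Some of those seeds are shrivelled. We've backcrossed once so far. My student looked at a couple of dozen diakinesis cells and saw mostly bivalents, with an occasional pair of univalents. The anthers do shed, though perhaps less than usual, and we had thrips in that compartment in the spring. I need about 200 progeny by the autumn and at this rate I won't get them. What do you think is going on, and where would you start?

My best bet is background EMS mutations. After one backcross the line still carries about half its original load, and poor fertility with shrivelled seed is common in such material. Next is the missense change itself: an occasional pair of univalents wouldn't explain losing nearly 90% of the seed, but a repair defect can look fine at diakinesis and then produce fragments at anaphase. Thrips or imperfect bud pollination come last if the parent set twenty seeds under the same conditions.

I'd start this week with reciprocal crosses to the parent, plus selfs of both, using 15 to 20 buds each. Poor set with parental pollen means a female problem, while poor set on the parent means a pollen problem. Pods opened at two to three weeks will tell you. Alexander-stain some pollen meanwhile, and tap flowers over white paper to check for thrips, treating them if present.

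To separate the gene from the background, compare homozygous mutant and wild-type siblings from the same family, ideally eight or more each. If poor fertility occurs in both, keep backcrossing and select fertile homozygotes. If it follows the genotype, suspect the gene or something linked. Have your student score about 50 cells from anaphase I to tetrads too, including plenty at anaphase II, since some breaks may stay hidden until sister chromatids separate. Fragments and bridges would implicate repair. In that case, I'd look for a weaker allele.

You can probably still get your 200. At two or three seeds per pod, 150 to 200 pollinations over ten plants should allow for shrivelled seed, and crossing in the better direction may need far fewer. Remove unpollinated flowers, keep the plants cool and try germinating doubtful seeds on half-strength MS.

Before investing that effort, remember that a recessive allele only raises recombination in a plant that is homozygous for it and heterozygous for your markers, so it must come from both mapping parents. As you haven't yet shown an increase, make an ordinary population alongside as both control and insurance.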